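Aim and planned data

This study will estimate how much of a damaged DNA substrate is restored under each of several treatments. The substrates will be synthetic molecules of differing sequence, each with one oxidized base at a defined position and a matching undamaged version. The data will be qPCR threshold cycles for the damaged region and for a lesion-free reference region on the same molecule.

Primer position will be settled before treatments are compared. In a thymine glycol hairpin, a primer ending one nucleotide past the lesion lowers amplification up to roughly 50-fold, whereas conventional primers stopping short let more damage pass as repair.

Because that ranking isn't established for our substrates, we will test primers ending several bases early and at −1, 0 (opposite the lesion), +1 and +2. Equal damaged and undamaged inputs will share one plate, using non-proofreading Taq and touchdown cycling. We will adopt the primer with the widest reference-normalized cycle gap that still amplifies undamaged DNA well.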